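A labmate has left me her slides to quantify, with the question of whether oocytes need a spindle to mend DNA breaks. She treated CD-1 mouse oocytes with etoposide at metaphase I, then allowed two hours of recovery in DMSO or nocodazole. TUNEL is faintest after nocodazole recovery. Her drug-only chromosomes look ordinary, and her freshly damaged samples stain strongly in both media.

Damaged bivalents recovering without microtubules become disorganised and can lose TUNEL signal while staying broken, probably through poor enzyme access. Her controls miss this because neither combines damage with recovery in the drug.

I will therefore score cruciform shape on the recovered slides first. If the nocodazole group is disorganised, I will report its faintness as probable under-detection. Claiming better repair would require comet assays showing less damage remaining than after DMSO recovery. These slides alone cannot establish that repair improved or that it failed.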